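Malaria researchers might reasonably expect a mosquito gut with no stained parasites to be uninfected. After paraformaldehyde fixation, though, the antibody 32F71 can miss even heavy infections, probably because its folded target is altered. Uninfected controls are blank either way and give no warning.

Protein standards offer equally false comfort on blots of ApoE, a lipid carrier. Sugar-bearing forms react weakly with the antibody WUE-4, possibly through obstruction of its site, until an enzyme trims them. Each assay depends on the condition of one small patch of protein, which routine controls never test.

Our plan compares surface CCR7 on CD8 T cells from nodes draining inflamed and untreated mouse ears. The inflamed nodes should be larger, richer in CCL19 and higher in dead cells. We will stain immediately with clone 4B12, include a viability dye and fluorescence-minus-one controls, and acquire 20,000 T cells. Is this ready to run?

These controls establish background, but none shows that the antibody sees its target equally in both groups. A patch obstructed more often in one group lowers that group's apparent abundance. Chemokine here resembles the sugar, and inflammation could wrongly be said to remove CCR7.

The plan needs an addition, because bound CCL19 can mask CCR7 from 4B12. Findings vary between laboratories, so first load control cells with CCL19 on ice and look for dimming. Omitting fixation cannot help with a cover acquired inside the animal. Instead, try 15–60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl, followed by neutralisation and two washes. Choose the shortest exposure that restores staining without harming unloaded cells, then run acid-washed and mock-washed aliquots from every mouse.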